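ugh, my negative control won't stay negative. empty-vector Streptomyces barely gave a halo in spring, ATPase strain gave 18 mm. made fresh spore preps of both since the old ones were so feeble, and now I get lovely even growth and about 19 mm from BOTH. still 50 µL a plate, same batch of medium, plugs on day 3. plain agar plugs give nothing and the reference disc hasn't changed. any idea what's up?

Most likely your fresh preps contain far more viable spores, so 50 µL is now a much heavier inoculum. Dense lawns can switch the control on, probably through starvation, masking the ATPase effect. The spring difference could itself have come from unequal viability.

Titre both preps, plus the old ones if you have them. The density effect may not hold for every strain, so check with matched counts of 10³, 10⁴ and 10⁵ CFU per plate, in triplicate, taking plugs from similarly covered areas on days 2 to 5. If the control halo shrinks at low inoculum, that's your explanation. Compare strains there, probably around 10³, even if growth looks sparse.

A real ATPase effect should show as earlier or greater production at matched counts. Similar halos can hide quite different concentrations, so compare diluted extracts or run LC-MS before accepting a negative.

If the control stays active throughout, PCR colonies from both preps across the insert site to check for a mix-up.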